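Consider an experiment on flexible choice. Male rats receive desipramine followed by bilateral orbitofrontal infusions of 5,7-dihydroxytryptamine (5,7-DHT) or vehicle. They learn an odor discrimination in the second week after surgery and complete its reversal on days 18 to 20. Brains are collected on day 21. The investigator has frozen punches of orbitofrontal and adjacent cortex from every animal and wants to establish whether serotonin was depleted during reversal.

Assay these punches and compare lesioned rats with shams. An end-of-study assay becomes misleading when months separate a local infusion from tissue collection. Raphe cell bodies largely survive, and orbitofrontal serotonin can return to normal by about three months, so long experiments need separate animals collected during the decisive test. Here, collection came at three weeks, one day after reversal ended. The behavioral animals themselves supply tissue from the right time.

Measure serotonin, noradrenaline and dopamine in both regions, and test raw concentrations against the corresponding sham values. Adjacent cortex shows whether the lesion spread, but it should not serve as a baseline because its serotonin can also change. For presentation, calculate percent depletion as 100 × (1 − lesion mean/sham mean), and give a confidence interval.

A loss of roughly 80% is a reasonable expectation at this interval, although that figure rests on limited evidence and may vary with dose and strain. If serotonin is near sham levels, take the result at face value and examine the solution, delivery and placement. No additional cohort is needed.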